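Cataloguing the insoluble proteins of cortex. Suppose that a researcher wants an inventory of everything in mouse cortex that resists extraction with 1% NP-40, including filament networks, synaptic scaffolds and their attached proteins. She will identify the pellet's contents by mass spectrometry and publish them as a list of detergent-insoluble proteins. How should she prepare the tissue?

An ordinary mild extraction is appropriate. Such pellets can mislead when the signal of a cytoskeleton-binding protein is read as aggregation, because in rodent brain they retain actin as well as aggregates. Here, however, normal assemblies belong in the inventory, and nothing is being called an aggregate. Washing until actin disappeared would discard material she wants. She should therefore homogenise in the cold with protease inhibitors, extract with 1% NP-40, centrifuge, wash in the same buffer and digest the whole pellet for analysis.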